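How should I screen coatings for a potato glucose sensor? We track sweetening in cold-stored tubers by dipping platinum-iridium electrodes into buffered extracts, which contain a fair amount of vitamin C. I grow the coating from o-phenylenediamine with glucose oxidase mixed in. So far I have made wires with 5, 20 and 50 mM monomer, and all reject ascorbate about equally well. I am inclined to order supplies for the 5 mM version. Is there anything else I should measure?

The usual approach is to take the most dilute bath that blocks ascorbate, but that test cannot tell you whether the film contains working enzyme. The polymer seals itself even at a few millimolar, whereas active loading can depend steeply on monomer concentration. Your 5 mM wires could be tens of times less sensitive than they need to be, making the same small leak far more important. Their high enzyme-to-monomer ratio is no guarantee.

I would screen this way, with several electrodes per recipe.

1. Add a reference group made with 300 mM monomer, which is near saturation. Deposit at +0.7 V versus saturated calomel for 15 minutes. Compare every dilution with this group.
2. Make your savings on enzyme. At 300 mM, 1 mg/mL should do about as well as 5 mg/mL.
3. Try distilled water without electrolyte as the solvent. Sealing takes minutes, but relative interference may drop severalfold. Potassium chloride can cost about half the sensitivity.
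4. Calibrate glucose toward saturation and fit J = Jmax/(1 + KM/[glucose]), where J is current density. Sensitivity is about Jmax/KM. Low Jmax suggests little active enzyme, and high KM suggests poor access.
5. Divide each wire's glucose slope by its hydrogen peroxide slope. Around 2% is healthy. A much smaller value with a normal peroxide response implicates the enzyme.
6. Divide coated by bare current in 1 mM ascorbate, aiming for 0.1–0.3%. Check lower concentrations as well, because rankings can flip.
7. Select the lowest ratio of ascorbate current to glucose current at the levels in your extracts. This is the deciding number.

The evidence for the monomer effect is narrow, and other labs' findings are mixed, with the trend possibly reversed in flow injection. Confirm it in your own setup before ordering, and check that the sensors last through your storage season.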